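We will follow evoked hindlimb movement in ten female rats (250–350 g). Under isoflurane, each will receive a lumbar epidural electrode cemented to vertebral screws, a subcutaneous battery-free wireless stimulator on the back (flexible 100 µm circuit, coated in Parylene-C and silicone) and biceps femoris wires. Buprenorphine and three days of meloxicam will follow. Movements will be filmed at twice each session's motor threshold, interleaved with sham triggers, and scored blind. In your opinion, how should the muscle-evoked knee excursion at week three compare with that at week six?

The detail that stands out is that stimulation is set at twice each session's motor threshold. Implanted wires acquire a fibrous capsule, which can raise impedance and increase the distance to excitable nerve branches. With a fixed stimulus, that could shrink the movement and look like declining muscle or device performance.

For encapsulation to matter here, it would have to change substantially between weeks three and six, and in a way that resetting the stimulus does not correct. Most of the acute swelling and early capsule formation occurs in the first two or three weeks, so later change should be modest. A capsule also tends to raise the current needed across the recruitment curve, so doubling a freshly measured threshold should recruit a broadly similar share of biceps femoris on both occasions. The correction is approximate, but there is little remaining drift for it to absorb.

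The rest of the design supports a stable response. Isoflurane from surgery and the short postoperative course of analgesics will have cleared long before week three, and the wounds should have healed. Adult females of this size grow slowly, so limb mass and geometry will change little in three weeks. There is no battery to run down, and Parylene-C with silicone is a reasonable barrier for a six-week implant. An individual broken lead or leak would usually announce itself as a sharply increased threshold or a lost response.

I would expect knee excursion to be about the same at weeks three and six, with some variation within each rat and no substantial systematic decline. Sham triggers should produce no time-locked movement. Compare the two sessions within animals at the same starting posture, and report the mean change with its confidence interval alongside the thresholds, which may drift somewhat even while excursion holds steady.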